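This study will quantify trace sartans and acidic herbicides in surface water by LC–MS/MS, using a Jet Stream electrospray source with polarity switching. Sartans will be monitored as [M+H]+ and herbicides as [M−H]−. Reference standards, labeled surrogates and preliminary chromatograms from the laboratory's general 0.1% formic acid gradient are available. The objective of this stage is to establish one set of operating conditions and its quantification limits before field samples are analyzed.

Development will begin with 1 mm-scale attention to the additive: 1 mM ammonium fluoride will be the starting condition, and formic acid the reference. Although acid is customary for positive ions, fluoride can yield around ten times the response for most sartans on this source. A difference of only 20–40% is anticipated for the herbicides. Because these expectations have a limited evidence base, every analyte will be assessed individually.

1. Replicate 2 µL injections of a 5–10 ng/mL mixture will be made under each condition in both polarities. Linearity will be verified, since saturation would conceal a large gain.
2. The system will be flushed between additives, and broad acquisition windows will accommodate retention shifts.
3. Gain will be calculated as mean area with fluoride divided by mean area with formic acid. The most strongly affected analytes will determine the shared additive.
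4. Quantification limits will be set where the weaker transition reaches a signal-to-noise ratio of 10.
5. Response in spiked extracts, after subtraction of the unspiked signal, will be checked against a target of 80–120% of solvent response. Labeled surrogates will be retained throughout.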